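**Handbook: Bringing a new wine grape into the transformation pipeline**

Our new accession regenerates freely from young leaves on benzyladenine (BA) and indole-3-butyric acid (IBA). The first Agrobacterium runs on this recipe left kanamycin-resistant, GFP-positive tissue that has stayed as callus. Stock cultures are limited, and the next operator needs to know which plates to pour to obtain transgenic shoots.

Pour a series with indole-3-acetic acid (IAA) replacing IBA, and evaluate it on inoculated leaves under selection.

1. **Center on 2.5 mg/L BA and 0.4 mg/L IAA.** Switching auxin can succeed where extra IBA fails, however well IBA suits uninfected leaves.
2. **Add 0.3 and 0.5 mg/L IAA, plus a small old-recipe control.** The useful range may be narrow, and these doses rest on sparse evidence from one cultivar. Include 2.0 and 3.0 mg/L BA if stocks permit.
3. **Assign about 150 explants to each candidate, across batches and four or more plates.** Smaller groups can easily miss a 2% response.
4. **Maintain the assigned hormones from preculture through shoot formation.** Returning to the old recipe leaves the candidate untested at the stage that is failing.
5. **After co-cultivation, wash with timentin and apply 150 mg/L timentin and 50 mg/L kanamycin.** Renew every two weeks to sustain selection, which should suppress uninoculated controls.
6. **Choose by independent GFP-positive shoots per inoculated explant.** Fluorescent callus may never regenerate.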